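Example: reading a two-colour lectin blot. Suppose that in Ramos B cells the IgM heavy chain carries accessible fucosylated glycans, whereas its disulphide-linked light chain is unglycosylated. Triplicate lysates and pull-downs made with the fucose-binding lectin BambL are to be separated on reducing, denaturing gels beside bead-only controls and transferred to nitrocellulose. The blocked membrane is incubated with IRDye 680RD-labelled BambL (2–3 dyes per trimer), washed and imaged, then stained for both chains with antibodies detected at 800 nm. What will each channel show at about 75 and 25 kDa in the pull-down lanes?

At about 75 kDa, both the 700 nm lectin channel and the 800 nm antibody channel will show a band. At about 25 kDa, the light chain will appear only at 800 nm. Bead-only lanes should be essentially blank at both positions.

BambL captures assembled IgM through its heavy-chain glycans, bringing the disulphide-linked light chain along. Reduction then separates the chains. The heavy chain keeps its glycans through denaturation and binds labelled BambL, whereas the light chain has none to bind. The antibodies carry glycans of their own, but are added after the lectin image is taken and cannot affect it. The light chain is thus recovered purely through its partner.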